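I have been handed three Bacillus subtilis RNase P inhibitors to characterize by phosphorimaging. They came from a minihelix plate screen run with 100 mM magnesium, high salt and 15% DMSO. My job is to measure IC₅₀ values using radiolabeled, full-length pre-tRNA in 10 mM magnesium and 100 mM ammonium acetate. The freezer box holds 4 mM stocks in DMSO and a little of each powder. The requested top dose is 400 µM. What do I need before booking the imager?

Each data point will come from quenching a reaction and measuring the fraction of RNA cleaved, so the bands will reflect the solvent as well as the compound. My top dose brings in 100 × 0.4 mM / 4 mM = 10% DMSO. That is below the screening level, but the screen cannot vouch for it. An enzyme comfortable in 30% with a minihelix and abundant ions may manage only about 2% under conditions like mine. Normalizing to a vehicle lane would conceal the loss.

Few assays underpin that figure, so my first gel will be time courses at 0, 0.5, 1, 2, 5 and 10% DMSO with my own substrate and buffer. I will accept levels whose initial rate stays close to the solvent-free rate.

If the ceiling is 2%, I need 20 mM stocks. Failing that, I will dissolve the powders in PEG 200, check solubility, and titrate PEG up to 10%. Then I can choose quench times within the linear phase, keeping a solvent-free lane on every gel.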